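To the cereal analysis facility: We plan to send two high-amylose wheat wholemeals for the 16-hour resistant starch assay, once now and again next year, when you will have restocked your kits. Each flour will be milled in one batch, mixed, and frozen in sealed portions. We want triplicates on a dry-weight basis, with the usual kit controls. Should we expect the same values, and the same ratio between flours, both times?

Thank you for the details. Particle size is the usual worry, but both shipments will come from one milling, so it won't separate them.

What will change is our stock of a reagent extracted from living material. Such products are released on a few tests, and whatever those tests overlook is free to vary from batch to batch. Plasmid DNA purified from bacteria, for instance, can pass its endotoxin test and still slow mouse tumours without carrying any therapeutic gene, probably through a contaminant that the test misses.

Our extract is pancreatic α-amylase, and our reassuring tests are its labelled activity and the kit controls. Your triplicates could agree closely each year, yet differ between years, and you might conclude that storage had altered the starch. We can't predict the direction, or how likely a shift is.

So please don't count on either the values or the ratio. A different α-amylase lot alone can double a wheat wholemeal result while leaving kit controls and purified starch essentially unchanged, possibly because something in the flour hinders some lots. Flours shift by different factors, so dividing one by the other doesn't cancel it.

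We suggest reserving one lot for both shipments, with stored normal and high-amylose reference wholemeals in each run. Please also send spare portions, so that we can assay both flours with a second lot before you quote a fold difference. Should the lots disagree, we will give you each result separately.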